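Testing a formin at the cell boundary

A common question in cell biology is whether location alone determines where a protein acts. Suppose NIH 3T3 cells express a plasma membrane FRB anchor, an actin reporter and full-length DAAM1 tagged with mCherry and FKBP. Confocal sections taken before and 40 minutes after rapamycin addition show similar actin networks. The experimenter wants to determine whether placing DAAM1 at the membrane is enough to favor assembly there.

A quick verdict that DAAM1 is inactive or autoinhibited would overlook that little of it may have arrived. Actin appears to retain this formin, so even an hour of rapamycin gives slight enrichment. Day-long exposure is toxic, and apparent mobility after photobleaching does not guarantee recruitment. The remedy is to dismantle actin briefly, capture the released protein, and allow regrowth.

1. Add free FKBP in a separate color to the expression mix and try rapamycin alone. If both proteins relocate, depolymerization is unnecessary. If neither does, check the drug and anchor. Continue if only free FKBP moves.
2. Take baseline images of fresh cells, then apply 1 µM rapamycin and 500 nM latrunculin A together.
3. Image at least once a minute for about 15–20 minutes. Begin washing when DAAM1 is at the membrane and micron-sized actin foci, called nodes, have appeared. Nodes may persist for only around five minutes, so let the cells set the timing.
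4. Wash three times in about three minutes with warm, latrunculin-free medium containing 1 µM rapamycin. Keep the cells in this medium.
5. Resume imaging immediately, since actin starts returning within two to three minutes. Continue for tens of minutes.
6. Repeat the pulse and washes in another dish, omitting rapamycin throughout.
7. For DAAM1 and actin, divide mean intensity in the cell's outer 1 µm by mean cytoplasmic intensity. Examine both regions individually, because interior loss alone increases the quotient.

Expect controls to rebuild an internal network from asters. With DAAM1 relocated, actin should instead rise at the edge and fall in the center, where the network fails to re-form.

Support for this procedure is limited to one overexpressed formin in few cells, so pilot the doses and timing. It measures recovery from depolymerization and is unlikely to free proteins held by other structures. Showing that DAAM1 itself polymerizes the actin requires further tests, such as recruiting an assembly-defective mutant.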